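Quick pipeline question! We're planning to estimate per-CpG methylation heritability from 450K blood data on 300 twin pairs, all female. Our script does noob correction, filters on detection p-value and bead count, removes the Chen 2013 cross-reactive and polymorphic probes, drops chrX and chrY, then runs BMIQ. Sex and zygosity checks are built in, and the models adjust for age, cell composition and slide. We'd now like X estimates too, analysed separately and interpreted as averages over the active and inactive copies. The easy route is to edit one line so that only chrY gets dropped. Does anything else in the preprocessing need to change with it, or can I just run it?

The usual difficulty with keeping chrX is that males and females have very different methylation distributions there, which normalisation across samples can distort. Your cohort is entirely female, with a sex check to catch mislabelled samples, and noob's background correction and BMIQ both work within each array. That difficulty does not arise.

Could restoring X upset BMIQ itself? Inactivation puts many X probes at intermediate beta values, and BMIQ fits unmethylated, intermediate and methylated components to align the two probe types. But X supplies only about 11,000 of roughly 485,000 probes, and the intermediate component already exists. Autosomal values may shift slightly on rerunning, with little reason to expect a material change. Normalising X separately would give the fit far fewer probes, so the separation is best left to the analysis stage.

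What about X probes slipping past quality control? Detection and bead count are calculated from your own arrays, and two X copies give ordinary signal, so those filters carry over. The Chen filters only look up probe names. Because you have always dropped X, nothing so far has depended on whether they name any X probes, and a gap would raise no error. It would matter here, since a variant under a probe can make genotype look like highly heritable methylation.

Reasoning cannot tell us what those files contain. Testing, though only a little has been reported, found that the Chen polymorphic list flags no X probes, although the cross-reactive list does include them. You can confirm this in minutes by joining each list to the 450K manifest and counting unique probes by chromosome, reading a zero as missing coverage.

Make the edit, but also filter X before BMIQ with a recent variant annotation that passes the same count, such as one based on dbSNP 147. As an empirical guide, a minor allele frequency cutoff of 1% removes about 1–2% of X probes.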